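A band of free DNA on a gel grows darker when a small molecule is added. Apparently a protein has released it. Yet the molecule may simply have stopped protein and DNA from clumping, and counting all the freed DNA as released exaggerates the loss of binding.

Blood tests for the protein ANGPTL3 can also count too much. Its three-chain form inhibits a fat-processing enzyme, but ordinary antibody assays include apparently inactive single chains. In both cases, one signal has several sources and is named after only one.

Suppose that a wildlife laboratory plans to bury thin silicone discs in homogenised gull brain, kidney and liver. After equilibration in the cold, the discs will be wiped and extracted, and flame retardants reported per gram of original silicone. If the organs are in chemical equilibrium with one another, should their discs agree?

The extract, like the band or the antibody signal, cannot reveal where its contents came from. Pollutant dissolved in silicone is the intended quantity, while pollutant in fat that has soaked into the disc is the extra. Expect high readings, and possibly a false ranking of organs.

No selective detector will help here, because the molecules from both sources are identical. Nor will the organs' fat content predict the error. In marine mammals, sparse evidence suggests that silicone gains about 0.3% in brain but twice that in leaner kidney. Gulls may differ, so the laboratory should allow for twofold variation or more and measure it. Each disc needs microbalance weighing before exposure and after wiping, rinsing and drying. Its result is then divided by 1 + Kf, where K is the pollutant's lipid/silicone partition coefficient and f is that disc's fractional gain.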